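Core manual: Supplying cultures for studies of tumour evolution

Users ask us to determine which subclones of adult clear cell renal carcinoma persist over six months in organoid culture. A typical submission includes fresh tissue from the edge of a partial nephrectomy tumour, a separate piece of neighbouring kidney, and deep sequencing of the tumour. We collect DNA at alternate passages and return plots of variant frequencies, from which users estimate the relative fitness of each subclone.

Tissue from the tumour's edge is likely to carry normal kidney epithelium. If that expands, tumour variants become diluted, which can be mistaken for subclones dying out. The first medium is therefore the most important decision.

1. Leave out A83-01 and R-spondin1 from the outset, and include EGF. The first two promote normal growth and are generally dispensable for the cancer. Genetics suggests the reverse, but autocrine signalling after VHL loss rarely replaces added EGF.
2. Make up Advanced DMEM/F12 with B27, EGF (50 ng/mL), nicotinamide (10 mM), N-acetylcysteine (1.25 mM) and SB202190 (10 µM), treating these as customary starting amounts. Tumours do not need noggin or FGF10. To aid survival, use Y-27632 (10 µM) from dissociation through day seven.
3. Set roughly 20,000 cells in each 40 µL dome of more than 75% Matrigel. Schedule DNA collection around splits of 1:2 to 1:3 every two to three weeks.
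4. Alongside, plate equal cell numbers from several tumours and their neighbouring kidney in medium containing every factor named above, and in versions lacking each in turn. Only the normal arm can show which omissions discriminate.
5. Count after a fortnight and divide by the same sample's all-factor count. Drop ingredients that leave tumour near one, particularly those whose removal suppresses normal kidney. Record appearance, because organoids can become hollow without SB202190.
6. Trial the final combination for several passages, since individually dispensable factors may substitute for each other. Fix the recipe before the time course begins.
7. Confirm histology, mutations and copy number against the submitted tumour, then follow 3p loss and any VHL mutation at every collection. This is essential because the medium's advantage is inferred from separately grown cultures.
8. Estimate fitness only while those founding markers remain steady. If they fade along with the other variants, report suspected normal overgrowth.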